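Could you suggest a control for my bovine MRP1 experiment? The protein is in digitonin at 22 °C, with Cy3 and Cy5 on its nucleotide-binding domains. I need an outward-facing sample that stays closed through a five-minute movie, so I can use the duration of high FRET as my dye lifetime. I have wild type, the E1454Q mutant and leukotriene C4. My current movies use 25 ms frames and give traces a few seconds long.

The standard choice is E1454Q with ATP, but in MRP1 it reopens after roughly half a minute, much as wild type does. Quick reclosure keeps it mostly closed, and traces as short as yours make it look locked. Counting its openings as bleaching would turn a 100-second dye lifetime into about 23 seconds.

Instead, run three channels containing 5 mM Mg-ATP and 10 µM leukotriene C4 throughout: mutant, wild type, and wild type with 1 mM orthovanadate. Vanadate raises MRP1's closed occupancy, but you must establish how long it holds.

Try a 15-minute preincubation, extending it if fresh fields show high FRET still increasing. Start with 300 ms frames and lower power, then cut exposure further to reach five minutes. Count and set aside molecules that never close.

Measure occupancy and dwell time in each channel, distinguishing reversible drops from permanent signal loss. Apply 1/τ_closed = 1/τ_observed − k_bleach. Even half surviving your movie requires about 430 seconds.

Should both traps fall short, calculate dye lifetime as total closed time divided by bleaching events while closed, censoring at openings.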